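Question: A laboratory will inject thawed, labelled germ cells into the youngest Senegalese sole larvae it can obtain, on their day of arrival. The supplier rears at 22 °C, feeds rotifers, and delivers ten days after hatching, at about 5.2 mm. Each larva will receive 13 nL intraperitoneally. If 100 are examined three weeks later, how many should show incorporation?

Model answer: Choosing the youngest available host can be a mistake, because a developing organ may accept grafted cells only briefly. For that to reduce the yield, injection must fall outside the favourable period. In sole this probably explains why six-day pelagic larvae give about one positive in ten or fewer.

These larvae, however, arrive at ten days and 5.2 mm after rearing at 22 °C. They are therefore at the onset of metamorphosis, the best stage known for this species. The laboratory should inject on arrival as planned, and expect roughly 27 of the 100 to have labelled cells in the gonadal region.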